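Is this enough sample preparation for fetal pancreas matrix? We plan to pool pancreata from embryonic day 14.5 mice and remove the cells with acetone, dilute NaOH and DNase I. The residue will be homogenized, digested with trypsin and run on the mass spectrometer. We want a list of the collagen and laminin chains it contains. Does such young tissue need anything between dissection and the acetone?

No, go straight ahead. Embryonic and newborn mouse pancreas does collapse during that sequence, so anyone who needs its three-dimensional structure should first crosslink it for 5 minutes with 5 mM EDC, a carbodiimide, in 0.1 M MES, pH 4.7. But you are homogenizing the residue, and collagen and laminin remain even when the shape is lost. Added crosslinks would only complicate peptide identification. Use acetone for 30 minutes, 10 mM NaOH for about 8 minutes and 500 U of DNase I at 37°C for 30 minutes, with water rinses between, then homogenize.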